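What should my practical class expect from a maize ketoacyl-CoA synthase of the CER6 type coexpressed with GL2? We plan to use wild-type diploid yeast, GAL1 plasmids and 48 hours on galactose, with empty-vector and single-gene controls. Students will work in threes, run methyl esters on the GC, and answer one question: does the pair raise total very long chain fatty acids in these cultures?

Best answer: You are testing proteins under just one set of conditions, which can mislead when a product that fails to appear is taken as one they cannot make. Maize pairs are a case in point. They stop at the yeast's own 28:0 under your regime, yet make 30:0 from the GPD promoter after 72 hours in glucose, for unknown reasons.

That mistake requires a claim about maximum chain length, though, and your students are making none. They are asking only whether the total rises, and galactose induction shows that well. Run the class as planned, and expect the total to roughly double.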